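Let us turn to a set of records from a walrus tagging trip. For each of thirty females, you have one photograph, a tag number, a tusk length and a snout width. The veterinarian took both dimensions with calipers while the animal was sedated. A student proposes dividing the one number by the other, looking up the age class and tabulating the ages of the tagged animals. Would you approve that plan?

You should. Tusk ratios run low when lengths are read from an image in which the tusk tips toward or away from the camera. That tipping is hard to spot in a lone picture, which is why someone working from images should search many frames for the squarest view. But these lengths came from calipers placed on the animal. The photograph contributed nothing to either number, so there is no reason to seek more frames or warn of a camera-induced bias.

Go ahead and divide tusk length by snout width. Two-year-olds start at 0.10, three-year-olds at 0.27, ages four to five at 0.45, six to nine at 0.65, ten to fifteen at 0.94, and older females at 1.27. If a tusk is 20 centimeters long and the snout is 25 wide, you get 0.80 and enter her as six to nine years old.

These remain estimates, since females of different ages can naturally share a ratio. With that ordinary qualification, the student can make the table exactly as proposed.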